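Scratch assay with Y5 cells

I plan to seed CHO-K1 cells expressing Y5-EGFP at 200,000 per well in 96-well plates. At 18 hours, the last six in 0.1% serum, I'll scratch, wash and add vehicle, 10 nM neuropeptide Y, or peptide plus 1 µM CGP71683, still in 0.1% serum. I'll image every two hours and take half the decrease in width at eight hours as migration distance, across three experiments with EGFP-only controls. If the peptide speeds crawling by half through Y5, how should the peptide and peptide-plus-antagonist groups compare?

Let's draw the gap with two advancing edges. Half the decrease in width is the average distance each edge travels, so at a fixed time it tracks speed, provided the gap is still open.

We should ask whether division could supply that advance, since Y5 signalling can promote growth. Six hours in 0.1% serum will not fully arrest CHO cells, but eight hours is only about half a doubling time even in full serum. The peptide would have to produce a large burst of extra cells within that window to mimic a 50% increase in speed. In a crowded, serum-starved layer, that is unlikely, and the two-hour images should show the groups separating early.

We also have a very heavy seeding density, roughly 600,000 cells per square centimetre. Cells may pile up or lift at the scratch, and release from crowding may add some movement to every group. That would matter if sheets peeled or slid far enough to rival crawling. Washing removes loose cells and all groups share the density, so we would more likely get ragged edges or a slightly reduced ratio than lose the effect. The first images will tell us whether to seed fewer.

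Finally, we need the antagonist to win the competition. CGP71683 has roughly nanomolar affinity for Y5, so 1 µM should block nearly all the response to 10 nM peptide. Off-target slowing would have to be substantial to imitate that block, and it would show in the EGFP-only cells given the same treatment.

We therefore expect the peptide group to migrate about 1.5 times as far as vehicle, with peptide plus antagonist near vehicle, or about two-thirds of the peptide distance. For illustration, if vehicle edges advance 60 µm, we would see about 90 µm with peptide and 60 µm with both. EGFP-only cells should show no appreciable peptide response.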